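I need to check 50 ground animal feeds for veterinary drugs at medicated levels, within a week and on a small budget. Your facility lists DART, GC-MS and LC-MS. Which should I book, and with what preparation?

Book the DART, and run simple solvent extracts. Medicated levels are usually tens to hundreds of mg/kg, which is within reach for many drugs, and 50 extracts with controls should take about a day. GC-MS is a poor fit because most veterinary drugs are too polar or fragile without derivatisation.

The deciding factor is your drug list, so send that before booking. DART is a reasonable screen for sulfonamides, trimethoprim, benzimidazoles and similar small molecules. It is much less dependable for tetracyclines, penicillins, macrolides such as tylosin, and ionophores such as monensin. If those matter, if the drugs are unknown, or if you need to verify a labelled dose, book LC-MS instead. Fifty samples will usually fit into an overnight run.

Mix each feed thoroughly, since medication is often unevenly distributed, and weigh 5 g into a centrifuge tube. Add 20 mL of 80:20 acetonitrile and water with 0.1% formic acid, shake for 30 minutes, centrifuge, and bring 1 mL of clear supernatant in a labelled vial. Avoid running the powder directly, as it blocks the inlet and carries over. For LC-MS, the same extract can generally be filtered and diluted about 100-fold, although tetracyclines extract better with an EDTA-containing buffer.

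Bring a standard of each drug and some unmedicated feed of each main type. Prepare that feed both blank and spiked at half the lowest level you need to detect, because a negative only counts if the spike shows. Run samples in duplicate, with a blank after any strong positive.

Try the spikes and a few feeds in a short session on the first day, starting at about 350 °C in positive mode. That leaves time to switch to LC-MS if anything responds poorly. Keep the remaining extracts cold and dark so unexpected positives can be confirmed that week.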